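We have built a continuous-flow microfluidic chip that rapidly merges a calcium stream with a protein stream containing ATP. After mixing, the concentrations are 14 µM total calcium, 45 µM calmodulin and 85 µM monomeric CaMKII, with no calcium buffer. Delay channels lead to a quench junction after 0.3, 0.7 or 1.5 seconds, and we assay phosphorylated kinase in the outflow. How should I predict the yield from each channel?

Each outlet sample consists of fluid that received one allotment of calcium and aged briefly on its way to the quench. During that trip, calmodulin draws down free calcium. Its N-lobe exchanges ions rapidly, while its C-lobe gains them slowly and holds on. Few molecules are likely to have both lobes filled, just as in a rapidly mixed tube.

An equilibrium calculation of fully loaded calmodulin (CaM4) can consequently overstate your yield by around two orders of magnitude. Permitting only CaM4 to bind kinase introduces a severalfold error downward, which is much too small to rescue it. Model the trip kinetically instead.

1. Start at the mixer with 14 µM calcium, and hold the sum of free and bound ions at that value.

2. Assign each lobe zero, one or two ions. Write mass-action equations for the nine resulting forms and their nine kinase complexes, so that loading can finish on the kinase.

3. At every loading step, impose Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Apportion the ratio between on and off rates by fitting dissociation traces.

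4. Allow the complexes to pair. Use a phosphorylation rate near 1 per second for CaM4 and 0.05 to 0.1 per second for one loaded lobe. Integrate to each delay, averaging over residence times if their spread is broad.

5. Sample uncertain constants and rank their partial rank correlations with yield for each channel. Pairing affinity deserves particular attention, as does kinase affinity for calcium-free calmodulin.

6. Plot free calcium and all loading states along the channel. Summed CaM4 species can never exceed 3.5 µM.

The error sizes I quoted are unvalidated estimates for well-mixed monomers, so run both calculations and set them beside your outflow measurements. They also lump slow loading together with calcium depletion, and will need recomputing if you later clamp calcium, pulse it or use holoenzymes.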